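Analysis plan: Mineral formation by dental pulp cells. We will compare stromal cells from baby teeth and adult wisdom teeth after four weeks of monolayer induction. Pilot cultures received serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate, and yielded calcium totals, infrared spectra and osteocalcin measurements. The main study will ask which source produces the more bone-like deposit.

Deposits form as cells liberate phosphate from β-glycerophosphate, at levels that vary with donor, maturity and feeding. That exposure also moves osteocalcin, confounding our comparison. We will therefore provide sodium phosphate instead, at pH 7.4, titrating around 3 mM.

Our primary outcome will be the molar calcium-to-phosphate ratio from colorimetric assays of acid extracts. Values substantially below 1.63 will count as probable precipitation, even with apatite-like spectra. Because support comes from marrow cells and is inconsistent between laboratories, we will first confirm stable phosphate in spent pulp-cell medium.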